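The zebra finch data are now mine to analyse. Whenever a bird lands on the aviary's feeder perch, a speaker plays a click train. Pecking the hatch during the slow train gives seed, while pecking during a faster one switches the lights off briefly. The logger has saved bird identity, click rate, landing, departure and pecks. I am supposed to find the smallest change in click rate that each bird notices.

A finch may land simply on its way elsewhere. If I call that withholding, I'll inflate false alarms, shrink d′ and overstate the change it needs. I don't know that these birds do this, so I'll plot perch times for the rewarded train. If fleeting, peckless landings form their own peak, I'll fix one cutoff covering it before scoring, then drop every shorter landing regardless of sound or response. Longer stays without pecks remain. Some quick departures could be real reactions to the fast clicks, so I'll present thresholds with and without the exclusion.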